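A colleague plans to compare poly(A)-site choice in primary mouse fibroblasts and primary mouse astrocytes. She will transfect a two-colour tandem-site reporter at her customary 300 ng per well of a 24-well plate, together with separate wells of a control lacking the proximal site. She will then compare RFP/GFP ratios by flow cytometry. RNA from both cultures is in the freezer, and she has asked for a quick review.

Transient reporters understate the difference between HepG2 and HeLa, and primary mouse cells might behave similarly, so she should check before building stable pools. She should measure endogenous isoform ratios in the frozen RNA, then transfect reporter and control at both 300 ng and 30 ng. A dose is worth keeping if it clearly separates the cultures as their RNA does, and a faint trend does not count. If neither dose does so, she should try piggyBac integration. If that also fails, she should base the comparison on endogenous RNA.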